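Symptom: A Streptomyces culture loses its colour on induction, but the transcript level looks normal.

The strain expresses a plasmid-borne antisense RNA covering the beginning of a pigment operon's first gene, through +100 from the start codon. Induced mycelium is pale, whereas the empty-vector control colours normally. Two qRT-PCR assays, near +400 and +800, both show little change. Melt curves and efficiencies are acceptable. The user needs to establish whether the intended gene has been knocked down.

Likely cause: Both assays lie beyond the paired region. Antisense can deplete RNA at its binding site while the rest of the transcript persists, so two downstream assays can agree and still miss the knockdown. Moving both primers inside the region would detect the antisense and its plasmid as well.

Remedy:

1. Redesign the primary assay to span the end of the targeted region. This is the essential change. Place the forward primer at about +10 to +30 and the reverse at about +160 to +200. The product requires unbroken RNA across most of the paired site, and the antisense lacks the reverse primer's site.
2. Retain the +400 assay and add one for each later operon gene.
3. Assay the antisense with one primer in transcribed vector sequence and one in the insert.
4. Harvest early and late, because knockdown can fade as antisense levels fall. Make one random-primed cDNA preparation from each DNase-treated sample.
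5. Verify that the spanning pair gives no meaningful product from plasmid free of chromosomal DNA, and that inducer leaves its signal unchanged in empty-vector cells.
6. Calculate ΔCt as target minus reference, ΔΔCt as induced minus uninduced, and the fraction remaining as 2^(−ΔΔCt). Never average across amplicons.

Interpretation: A fall confined to the spanning assay indicates a local effect. If later genes also fall, they may contribute to the pale colour. If antisense is induced but nothing falls, measure protein or activity, since translation could still be blocked.

Cautions: Support for this positional effect is limited, and findings vary among laboratories. Compare the two positions in your strain, where they will agree if the whole message decays. Abundant antisense might also exaggerate a drop by interfering with the reactions. To check, combine equal amounts of induced and uninduced RNA before reverse transcription. The signal should match their average on a linear scale.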